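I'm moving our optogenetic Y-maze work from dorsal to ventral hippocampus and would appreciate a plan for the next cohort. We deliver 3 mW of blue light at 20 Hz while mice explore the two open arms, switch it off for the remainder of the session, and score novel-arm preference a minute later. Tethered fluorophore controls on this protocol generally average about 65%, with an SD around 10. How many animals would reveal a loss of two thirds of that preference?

The standard approach is to reuse your control mean, and its weakness is that the mean may not survive a change in light timing. Pulses moved into the delay and test can push opsin-free animals to chance, leaving nothing for stimulation to impair. Your laser goes off before the delay, just as it did for your existing controls, so that weakness does not apply. Go ahead with 65%.

Your controls sit 15 points above chance, and losing two thirds of that gives a difference, D, of 10 points. The number per group for 80% power at a two-sided 5% level is approximately 16 × SD²/D². With your SD, this comes to 16 opsin mice and 16 controls. Add a few to cover misplaced fibres.

Give both groups ventral implants and identical pulses, balance which arm starts closed, and score without knowing the virus. At analysis, verify that the new controls exceed 50% and then compare the group means. Describe the experiment as a test of encoding, since stimulation occurs while the mice first learn the maze.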